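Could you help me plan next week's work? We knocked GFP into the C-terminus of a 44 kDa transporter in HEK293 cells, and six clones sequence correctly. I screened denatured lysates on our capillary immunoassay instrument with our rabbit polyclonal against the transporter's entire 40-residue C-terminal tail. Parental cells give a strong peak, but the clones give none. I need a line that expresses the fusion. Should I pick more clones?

Retest these six first. Fusing GFP to that tail can abolish the serum's binding even though every residue remains. A polyclonal against a short peptide may depend on the free terminal carboxyl group, which denaturation cannot restore. How often this happens is unknown.

Run parental and clone lysates with your serum and, in separate capillaries, an antibody against a distant region. Look for a peak roughly 27 kDa above the native one. If only the second antibody finds it, the fusion is expressed and your serum misses it. If neither does, expression remains unconfirmed.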